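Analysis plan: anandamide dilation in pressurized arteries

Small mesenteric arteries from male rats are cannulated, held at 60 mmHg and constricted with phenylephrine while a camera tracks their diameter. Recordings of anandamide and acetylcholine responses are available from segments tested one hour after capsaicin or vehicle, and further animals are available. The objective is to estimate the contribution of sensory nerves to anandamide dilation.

Total acetylcholine dilation will not count as evidence of selectivity. The neuropeptide CGRP, released by capsaicin, can nearly abolish stimulated endothelial nitric oxide (NO) within an hour while prostanoids conceal the deficit. Subtracting the existing recordings could therefore overstate the neural share. Because the evidence is limited to one laboratory's perfused beds, we will check our preparation directly.

Companion segments will receive indomethacin (10 µM, 15 minutes, then maintained), KCl (70 mM, substituted for sodium) and acetylcholine (100 nM, one minute), before treatment and one hour afterward. Reduced dilation relative to time-matched vehicle, with preserved dilation to the NO donor SNAP (300 nM, two minutes), will be reported as endothelial impairment and will not trigger exclusion.

Anandamide will be retested under indomethacin, with and without nitro-L-arginine (100 µM, at least 45 minutes). The primary contrast is vehicle minus capsaicin percentage dilation under both inhibitors, at matched phenylephrine tone. A positive contrast supports neural involvement, to be corroborated with 300 nM CGRP(8–37) in untreated segments. A null contrast cannot exclude nerves acting through NO.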